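Watch stimulated macrophages unload cholesterol into mouse serum, and you might credit much of it to the transporter ABCA1, as you would with human serum. You would be too generous severalfold, possibly because mouse serum holds less of the particle that this transporter loads.

Now take rats that depend on a drug to prevent liver failure. In mice, you can withhold it until weight falls. Wait for that cue in rats and many die, probably because they decline faster and their weight says little about the damage. Both times, a borrowed rule makes the newcomer seem more familiar than it is.

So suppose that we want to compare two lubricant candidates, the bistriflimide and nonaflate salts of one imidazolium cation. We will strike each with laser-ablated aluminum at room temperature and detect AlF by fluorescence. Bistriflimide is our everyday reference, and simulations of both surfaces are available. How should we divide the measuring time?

Notice that all our experience belongs to one member of the pair. Any forecast built on it will quietly give the other member the same properties. If we scale by simulated fluorine exposure, we assume that fluorine yields AlF equally well in both anions. Should nonaflate be less productive, we would stop early and perhaps conclude that its fluorine is buried.

For nonaflate, that is only a suspicion. But anion identity can shift this yield more than tenfold. Triflate gives 0.07–0.10 of the bistriflimide signal, even with similarly exposed CF₃ groups, while poorly exposed tetrafluoroborate roughly matches bistriflimide. So begin with a pilot at high fluence, alternating the liquids and allowing for a signal more than ten times below prediction. Measure the ratio r, then multiply the reference averaging time by 1/r if shot noise dominates, or by 1/r² if background does.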